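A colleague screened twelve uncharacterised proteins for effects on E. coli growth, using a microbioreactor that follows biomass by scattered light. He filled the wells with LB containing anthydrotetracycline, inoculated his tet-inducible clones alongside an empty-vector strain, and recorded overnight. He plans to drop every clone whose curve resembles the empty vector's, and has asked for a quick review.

He should keep those clones for now. Anhydrotetracycline present from inoculation can slow the empty-vector strain itself, even when plasmid-free cells are unharmed, so an inhibitory protein may merely match an impaired reference. Changing the detector does not change this. He should rerun without inducer until the signal corresponds to a cuvette OD600 of 0.5, then give paired wells 0.2 µg/mL inducer or solvent. That density is only a starting point, so the empty-vector pair must be seen to grow alike. Clones that lose more doublings on induction than the vector does are his hits.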